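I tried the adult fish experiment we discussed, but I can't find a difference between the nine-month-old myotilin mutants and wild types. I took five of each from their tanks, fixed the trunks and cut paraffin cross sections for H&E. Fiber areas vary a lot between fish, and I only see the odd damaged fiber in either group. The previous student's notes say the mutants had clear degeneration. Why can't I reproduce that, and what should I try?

My best bet is that five fish per group in paraffin cross section can't reveal a patchy phenotype. Myotilin defects are expected to affect Z-discs and myofibrils, which H&E cross sections show poorly, and fiber area varies greatly with body size, sex and position. It's also possible that the phenotype is mild, as myotilin knockout mice have essentially normal muscle and human disease mostly involves dominant missense variants.

First, confirm the genotypes, because tank labels can be wrong. Use leftover tissue or paraffin curls with a short amplicon, and fin clip the remaining stock. Then find the student's slides or images and check the allele, age, body region, stain and any exercise. Score their slides and yours together, blind. If theirs look clearly worse, the fish or conditions differ. If they look alike, the difference is interpretation, and tears or shrinkage may have been called degeneration.

Before using more fish, recut your blocks at several matched levels, and re-embed some for longitudinal sections. Score the superficial slow muscle separately from fast muscle, counting damaged fibers, vacuoles, internal nuclei and inflammatory foci. Treat each fish as one replicate, and compare fiber areas against standard length.

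If the genotypes are right and the old slides are convincing, repeat with about ten mutants and ten wild-type siblings from a heterozygous incross, raised together and matched for sex and size. Separate tanks differ in growth and background, and inbreeding or outcrossing can shift severity over generations. Freeze one trunk piece in chilled isopentane for modified Gomori trichrome and for desmin and alpha-actinin staining, and keep another in glutaraldehyde for electron microscopy.

If that is also negative, try fish aged 15 to 18 months or an approved swim tunnel challenge, since load can expose fragile muscle. If those look normal too, I'd report no detectable degeneration for this allele.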